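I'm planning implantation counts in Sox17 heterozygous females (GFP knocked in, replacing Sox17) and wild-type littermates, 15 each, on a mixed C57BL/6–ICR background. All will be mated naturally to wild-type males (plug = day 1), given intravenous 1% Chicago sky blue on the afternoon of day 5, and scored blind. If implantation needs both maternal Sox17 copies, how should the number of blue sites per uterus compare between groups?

Let's start with what we're counting. By the afternoon of day 5, attached embryos have made the nearby uterine vessels leaky, so each implantation shows as a blue band. Sox17 is expressed in the uterine epithelium, so a shortage there could plausibly impair receptivity.

Our heterozygotes also gain GFP, so could that do the damage? It would have to disturb the epithelium enough to cost several implantations per female. We have a single copy driven by an endogenous promoter, and mice expressing GFP widely and strongly generally breed well. This comparison doesn't formally separate the two changes, but GFP toxicity is a much less likely explanation than reduced Sox17.

We should also consider the embryos, since half of those from heterozygous mothers inherit the allele. With wild-type fathers, none will be null, and Sox17 heterozygous embryos implant and develop well beyond this stage. They are unlikely to create a sizeable deficit on day 5.

So if implantation needs both maternal copies, we expect clearly fewer blue sites per uterus in heterozygotes, possibly with some plugged females showing none. Wild-type littermates should have roughly 8 to 14, depending on the background mix. The hypothesis doesn't fix the size of the drop, so we shouldn't expect exactly half. Flushing uteri with few or no bands would help locate the failure, because recovering unattached blastocysts would show that ovulation and fertilization had succeeded.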